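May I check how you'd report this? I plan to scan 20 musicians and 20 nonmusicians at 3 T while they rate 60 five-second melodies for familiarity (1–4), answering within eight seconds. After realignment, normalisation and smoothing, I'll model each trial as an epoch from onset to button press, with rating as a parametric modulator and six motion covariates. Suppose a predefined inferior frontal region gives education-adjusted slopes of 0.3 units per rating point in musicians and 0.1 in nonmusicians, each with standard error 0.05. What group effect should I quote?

The quantity of interest is the difference between the two familiarity slopes, which is 0.3 minus 0.1, or 0.2 units per rating point. Treating the groups as independent, its standard error is the square root of the summed squared errors, about 0.071.

The main interpretive risk is time on task. Musicians may recognise familiar melodies sooner, and a model using brief, fixed events could mistake different processing durations for different activation strengths. Here, however, each epoch ends at the button press, so the predicted response already grows with response time, and the modulator estimates changes in activity per unit time.

That approach comes from decision tasks in which processing continues until the response. Melodies unfold over a fixed five seconds, so purely auditory activity might not follow that assumption. Inferior frontal retrieval and decision activity plausibly does, making the epoch a reasonable approximation. For the remaining mismatch to explain the result, it would have to generate two thirds of the musicians' slope through a substantially different relation between rating and response time in the two groups. Nothing given suggests that.

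The effect to quote is therefore an education-adjusted familiarity slope 0.20 units per rating point steeper in musicians, with a standard error of 0.07 and a 95% confidence interval of about 0.06 to 0.34 (t about 2.8, p about 0.008). The final figures should come from the group contrast in the fitted model, since education adjustment can slightly correlate the estimates. The predefined region needs no whole-brain correction.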